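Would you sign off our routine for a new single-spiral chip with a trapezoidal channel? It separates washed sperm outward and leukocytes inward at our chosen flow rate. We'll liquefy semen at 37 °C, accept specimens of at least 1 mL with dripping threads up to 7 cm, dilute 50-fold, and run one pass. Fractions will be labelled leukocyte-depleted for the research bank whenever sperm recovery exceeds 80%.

Your release test follows only the cells you want to keep, and your validation omitted the fluid they arrive in. Material from a thick sample can persist through dilution and shift one particle stream while leaving another untouched. Watching the unaffected stream then tells you nothing about separation.

Here the unwatched stream is the leukocytes, and your acceptance range includes very viscous specimens. Those could pass the recovery test and be banked as depleted with most of their leukocytes still present.

In a double spiral, highly viscous semen at this dilution can send around 85% of leukocyte-sized beads to the sperm outlet while sperm focus as usual. Gel lodging along the inner wall is probably responsible. The initial one or two passes mainly condition the sample, leaving the purification to later ones. Your geometry differs, so neither that figure nor the number of passes can be assumed, but I'd want a test before signing.

Take specimens with threads up to 2 cm, from 2 to 4 cm, and over 4 cm. Dilute as planned, add fluorescent 10-µm beads, and run four passes at your present flow rate, feeding back the outer output only. Check your outlet split so that the final volume exceeds the dead volume. After each pass, count beads, real leukocytes and sperm, and image the bead position. If your chip shares the problem, the thicker grades should begin badly and then improve. Set the pass number for each grade accordingly, prewash or further dilute any that never recover, and add a leukocyte limit to the release test.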